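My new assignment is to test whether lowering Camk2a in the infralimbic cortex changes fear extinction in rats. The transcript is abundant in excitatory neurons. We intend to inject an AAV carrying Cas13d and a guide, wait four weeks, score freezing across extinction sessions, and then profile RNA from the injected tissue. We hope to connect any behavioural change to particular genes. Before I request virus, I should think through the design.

I need to be able to attribute the result to Camk2a. Two days after plasmid transfection of 293FT or neuro-2A cells, DjCas13d directed at an abundant RNA typically changes hundreds of other genes. It can do so while rRNA looks normal and its own protein level is stable. With the same spacer, hfCas13d disturbs far fewer and silences about as well. That ranking varies between laboratories, and it doesn't tell me what four weeks of AAV expression will do in rat cortex. I can't presume either enzyme is clean there.

First, I'll make hfCas13d my starting choice and accept a little less knockdown if necessary. Picking the strongest silencer with a good RNA trace could leave me studying side effects.

Second, I'll pilot four groups of at least three rats. Each enzyme gets the same Camk2a spacer in one group and a non-targeting spacer in another, always with its own direct repeat. All groups will co-express untargeted mCherry as a separate gene. The usual culture readout is at 48 hours, but I'll use our real serotype, dose, injection site and four-week wait.

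Third, I'll measure Camk2a by qPCR and calculate each enzyme's reporter loss as one minus the ratio of targeting to non-targeting mCherry signal. hfCas13d stays if its knockdown is sufficient and its loss is no greater than DjCas13d's.

Fourth, if it misses either condition, I'll run RNA-seq on both enzymes, each against its own control. Steady mCherry alone wouldn't clear DjCas13d, and nobody has established how well this reporter detects trouble with endogenous targets.

Finally, whichever I use, I'll confirm the key findings without Cas13, perhaps with an antisense oligonucleotide. That becomes more pressing if mCherry falls.

I'll request the four pilot preparations now and plan the behavioural cohort around hfCas13d, changing only if our sequencing favours DjCas13d.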